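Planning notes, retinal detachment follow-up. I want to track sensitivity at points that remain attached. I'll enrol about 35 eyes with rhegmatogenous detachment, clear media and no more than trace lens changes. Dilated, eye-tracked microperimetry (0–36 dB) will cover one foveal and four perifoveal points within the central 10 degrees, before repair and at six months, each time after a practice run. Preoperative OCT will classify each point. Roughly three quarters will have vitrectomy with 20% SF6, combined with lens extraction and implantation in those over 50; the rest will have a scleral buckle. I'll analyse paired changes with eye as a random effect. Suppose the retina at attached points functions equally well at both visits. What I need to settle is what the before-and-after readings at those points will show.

Microperimetry measures through the ocular media, so lens changes could shift readings despite stable retinal function. Vitrectomy with gas promotes cataract, but the susceptible patients, those over 50, will have implants, and younger lenses usually change little in six months. Removing an almost clear lens gains little sensitivity. Buckles largely spare the lens, and SF6 disappears within roughly two to three weeks. Practice runs limit learning, while tracking keeps the tested locations matched. Individual points will vary by a few decibels on retesting, mostly averaging out across 35 eyes. Attached points should therefore read essentially the same before and after repair, with a mean paired change near zero, probably within roughly 1 dB.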